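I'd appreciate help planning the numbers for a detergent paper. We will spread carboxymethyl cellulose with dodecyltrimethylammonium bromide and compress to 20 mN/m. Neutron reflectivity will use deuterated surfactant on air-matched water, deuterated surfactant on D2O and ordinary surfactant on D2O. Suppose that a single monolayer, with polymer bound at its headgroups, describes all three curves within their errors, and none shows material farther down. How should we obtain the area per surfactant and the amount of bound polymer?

Use an ordinary simultaneous fit, with one structure for all three isotopic combinations.

Sharing needs more care when some curve shows material beneath the monolayer. In spread hyperbranched polyethylene imine/dodecyl sulfate films at 40 mN/m, for example, two combinations jointly fit around 40% coverage of patches, while deuterated surfactant on D2O resolves none. In the case you describe, no curve shows such material and one structure accounts for them all. There is no disagreement over coverage to explain, whatever produces it in those other films.

1. Build a model with surfactant chains next to air, then a layer containing headgroups, bound polymer and water, then the bulk liquid.

2. Calculate each component's scattering length density from its scattering length and molecular volume. Use the appropriate surfactant isotope and water for each curve, and account for the polymer's exchangeable protons.

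3. Share the thicknesses, roughness and volume fractions across the curves. Constrain chains and headgroups to equal molar amounts, and make the fractions in the hydrated layer sum to one.

4. Include the instrument's resolution and each curve's background, and refine the three together, weighting points by their errors.

5. Calculate the area per surfactant as A = V/(φd), where V is the volume of one chain, φ is the chain volume fraction and d is the chain layer's thickness. With V in cubic ångströms and d in ångströms, A is in square ångströms.

6. Multiply the polymer's volume fraction by the thickness of its layer and by its mass density to obtain bound mass per area. A thickness in nanometres and a density in grams per cubic centimetre give milligrams per square metre.

7. Carry the fit uncertainties through both calculations.

Giving each curve its own structure would only weaken the constraints that the three provide together. Put the area and bound mass from the shared fit in your paper.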